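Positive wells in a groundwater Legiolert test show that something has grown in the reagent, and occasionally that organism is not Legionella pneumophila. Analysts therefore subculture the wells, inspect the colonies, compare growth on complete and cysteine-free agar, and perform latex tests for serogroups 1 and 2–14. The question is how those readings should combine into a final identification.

Treat typical colonies with weak cysteine-free growth and negative latex as presumptive L. pneumophila, and decide by mip qPCR or MALDI-MS.

The chance that both conventional tests reject a true isolate equals the chance that it grows without cysteine, multiplied by the chance that such a grower misses latex. Some strains carry both traits, so the second factor can be large, and latex then adds little assurance. Restreaking merely reproduces the growth. A species-specific gene target or protein profile avoids both weaknesses. These strains' frequency is poorly known, so tally your own confirmations.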